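Can a minor-looking ingredient take over a reaction? When DNA breaks are counted by enzymatically adding fluorescent nucleotides to their ends, the natural nucleotides included as spacers are probably added much faster. Some ends then acquire wholly dark tails, and the count comes out low.

In an iodine-driven guanidine synthesis, tetramethylpiperidine is included merely as a base. Being a secondary amine, it also captures the intermediate meant for the intended amine, and yield falls. Both additives use something on which the desired reaction depends.

Keep them in mind when reviewing a plan like this.

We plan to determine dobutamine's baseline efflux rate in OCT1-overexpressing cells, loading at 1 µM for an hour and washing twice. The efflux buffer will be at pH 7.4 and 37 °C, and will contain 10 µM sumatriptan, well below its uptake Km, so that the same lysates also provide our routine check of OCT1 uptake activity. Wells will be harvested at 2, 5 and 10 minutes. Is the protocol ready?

The activity check uses the very carrier being measured, and extra traffic on a limited route can hold up the rest. Sumatriptan is the additive here, and dobutamine export is the process that suffers, possibly because sumatriptan accumulates and blocks from within. The supposed baseline would be too slow.

The protocol needs changing. Sumatriptan at this dose can roughly double retention within two minutes, despite its low outside occupancy. Showing that it spares uptake would not clear it. Excess label helps with DNA breaks, but here, as with the base, the remedy is to remove the competitor.

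1. Measure baseline efflux in sumatriptan-free buffer.
2. Move the activity check to separate wells.
3. Add time-zero and 30-second samples, and run empty-vector cells alongside.
4. If the interaction is of interest, keep a sumatriptan arm and report its retention relative to buffer at each time.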